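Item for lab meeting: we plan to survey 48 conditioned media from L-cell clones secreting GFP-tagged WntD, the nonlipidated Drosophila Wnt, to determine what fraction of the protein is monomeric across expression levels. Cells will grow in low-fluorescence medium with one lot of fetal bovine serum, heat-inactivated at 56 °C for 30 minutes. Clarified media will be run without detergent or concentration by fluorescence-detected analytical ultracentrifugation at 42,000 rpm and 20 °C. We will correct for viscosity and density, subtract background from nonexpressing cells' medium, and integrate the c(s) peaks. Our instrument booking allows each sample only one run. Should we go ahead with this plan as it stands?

A c(s) analysis is most straightforward for a dilute, purified protein that supplies all the signal and sediments independently, so we need to ask how far conditioned medium departs from that. Assuming up to 10% serum, we have a few milligrams of protein per millilitre. That should slow sedimentation by only a few percent, too little to confuse monomer with dimer, and we are already correcting for density and viscosity. Serum also helps by blocking adsorption to the windows.

Would serum carry our protein and make it look oligomeric? For most Wnts that would be serious, because their lipid drives binding to afamin and lipoproteins and promotes aggregation. WntD lacks that lipid, so we have no comparable reason to need detergent or to expect carriers to dominate. Heat inactivation happens before the serum meets WntD, and any resulting serum aggregates are also in the control. GFP itself dimerizes at around a hundred micromolar, far above plausible concentrations in unconcentrated medium.

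Background deserves more thought. Albumin with bound bilirubin fluoresces and sediments a little above 4 S, close to where we expect a fusion of roughly 60 to 65 kDa. Left uncorrected, it would inflate the monomer fraction most in weak expressers and create a false trend. But we use one identically treated serum lot and subtract medium conditioned by nonexpressing cells, which measures that very component. The weakest clones will simply have less precise estimates. Any cleaved GFP should run separately, near 2.5 S.

At 42,000 rpm, a 4 S species crosses the column in about six or seven hours and a 20 S complex in over an hour, so a single run covers monomer and ordinary oligomers. Rapid exchange could blur those peaks, but would show up as a shift in sedimentation with expression level.

The main risks are either covered by the design or unlikely for this protein, so we should go ahead as planned.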